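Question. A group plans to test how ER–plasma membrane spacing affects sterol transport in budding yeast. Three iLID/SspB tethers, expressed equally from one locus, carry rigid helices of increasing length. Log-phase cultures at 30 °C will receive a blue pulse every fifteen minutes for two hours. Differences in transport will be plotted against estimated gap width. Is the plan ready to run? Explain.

Model answer. Connector length is being treated as a pure adjustment of distance. Where many connectors join two surfaces, it may also set the extent and duration of attachment, probably through the number able to engage. The long-tether strain could retain more contact between pulses, and any extra transport would be wrongly assigned to a favorable gap.

In mammalian cells, longer rigid spacers yield faster-forming, larger contacts with slower and less complete recovery, reversing the order expected from effective concentration. In yeast this remains a suspicion, so a pilot is needed. Image the plasma membrane partner in each strain through several cycles, and measure contact area, formation and recovery half-times, and the residual before each pulse. If these differ, adjust the pulse schedules to match time-integrated contact area before attributing transport differences to spacing.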